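A high-copy screen should identify genes that rescue defective yeast when present in excess. Sometimes the rescue comes instead from a foreign tail that the vector adds to the protein, by an unknown mechanism. A detection tag on that end can mimic it, so only the intact, untagged gene settles the matter.

Dyes used to follow two peptides into fibres can also mislead. Apparent mixing may change when the colours are exchanged, probably because each dye perturbs each peptide differently. Both fields risk crediting the natural molecule with behaviour that belongs to a modified one.

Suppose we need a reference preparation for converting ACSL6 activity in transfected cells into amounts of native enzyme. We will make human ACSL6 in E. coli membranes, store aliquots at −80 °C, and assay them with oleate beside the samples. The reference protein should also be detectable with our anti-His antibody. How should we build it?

The His tag is our tail or dye, and the reference is valid only if it works as fast as native enzyme. A short C-terminal tag can depress ACSL6 activity per molecule about tenfold against an N-terminal tag, probably by restricting domain closure. Such a standard would look healthy while inflating every estimated amount. Published experience is inconsistent, so verify the construct instead of applying a correction factor.

1. Place hexahistidine and a short linker before full-length ACSL6. Stop directly after the last native residue, and sequence both junctions.
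2. Separately express untagged enzyme, empty vector and any C-terminally tagged standard whose data we still use.
3. Quantify with one antibody against ACSL itself, counting the bands near 70 and 140 kDa.
4. Assay in about 0.1 mM Triton below 20% conversion, subtract background, and fit Vmax and Km.
5. Adopt the N-terminally tagged reference if it matches untagged enzyme. Otherwise, calibrate with the untagged preparation.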